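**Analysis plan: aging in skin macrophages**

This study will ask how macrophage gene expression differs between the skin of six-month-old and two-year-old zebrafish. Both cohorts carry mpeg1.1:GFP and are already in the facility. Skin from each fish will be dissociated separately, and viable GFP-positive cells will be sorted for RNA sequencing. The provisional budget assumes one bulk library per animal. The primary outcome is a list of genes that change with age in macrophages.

**Cell identity.** GFP will serve only as enrichment. Even in larvae, *mpeg1.1* is expressed by metaphocytes, dendritic-like cells, NK-like cells and neutrophils, and metaphocytes reside in adult skin. Removing autofluorescent events leaves such cells in place. An age-related change in their numbers could therefore masquerade as macrophage aging.

**Pilot.** Larval proportions cannot be assumed for adult tissue. We will sequence single sorted cells at both ages and count macrophages (*mfap4*), metaphocytes (*cldnh*, *epcam*), dendritic-like cells (*flt3*, *spock3*), NK-like cells (*eomesa*, *gata3*), neutrophils (*mpx*, *lyz*) and any further clusters. These assignments rest on markers and will be reported as such.

**Primary analysis.** A second reporter cannot be crossed into existing cohorts. Unless the pilot shows negligible non-macrophage RNA at both ages, we will move the budget to single-cell libraries that preserve each animal's identity. Raw macrophage counts will be summed per fish, and ages will be compared with fish as replicates.

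**Reporting.** Cell proportions will be presented separately from expression. Any bulk library lacking independent evidence of identity will be labeled "mpeg1.1-positive skin cells."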